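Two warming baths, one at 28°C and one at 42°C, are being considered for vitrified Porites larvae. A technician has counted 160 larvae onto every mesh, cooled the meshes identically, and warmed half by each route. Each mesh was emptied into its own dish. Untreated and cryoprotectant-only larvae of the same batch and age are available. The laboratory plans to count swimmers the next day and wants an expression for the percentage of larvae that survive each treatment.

The larvae are counted before cooling, but the swimmers are counted after a treatment that can apparently crack one larva into several normal-looking bodies. The two counts therefore need not refer to the same unit.

Suppose N larvae are loaded, and A of them each leave at least one swimmer. If those leave k swimmers on average, the final count is S = kA. Hence S/N = k × A/N, which exceeds the surviving fraction whenever k is above one. Deaths lower A while splitting raises k, so S can remain below N. A bath that breaks more larvae could even appear better.

Counting cannot reveal k, but size offers a clue because pieces share their parent's tissue. Three equal pieces each have a third of its volume. Their length scales as the cube root, about 0.7, which is easily missed by eye. The procedure follows from this.

1. Take N as the 160 recorded before cooling.

2. Film at 24 hours to exclude short-lived movers. Admit to S only bodies with control-like shape and forward travel.

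3. Photograph an unbiased set of about 100 swimmers per bath and per control. Use a stage micrometer and shallow wells containing up to 1 µl of seawater, flattening the surface because a curved drop magnifies.

4. Fit each outline with an ellipse of major radius b and minor radius c. Treating the body as an oblate spheroid gives V = (4/3)πb²c.

5. Compare volume histograms and medians with the untreated group. A pronounced decrease beyond any caused by cryoprotectant alone suggests fragmentation.

6. For each bath, pair 100 × S/N with the treated-to-control ratio of median volumes. Where size has decreased, the percentage is swimmer yield and only bounds whole-larva survival from above.

Since total volume equals number times mean volume, swimming tissue recovery is 100 × (S/N) × (mean swimmer volume/mean control volume). This estimate has not been validated, and fragmentation itself rests on few observations, so check whether any size shift repeats across meshes.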